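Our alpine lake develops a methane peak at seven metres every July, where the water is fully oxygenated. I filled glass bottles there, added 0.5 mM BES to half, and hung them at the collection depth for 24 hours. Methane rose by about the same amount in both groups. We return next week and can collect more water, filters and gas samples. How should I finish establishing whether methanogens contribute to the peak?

Make direct measurement of methanogens your priority. BES can itself stimulate methane production in water like yours, sometimes many-fold with no detectable methanogen activity. Your comparison measures:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction inhibited, and S is extra net production caused by BES. Matching rates could conceal inhibition offset by stimulation, so they place no ceiling on M, even if inhibition was complete.

1. Prepare control and BES bottles in light and darkness. Add a high-light treatment at about 500 µmol photons per square metre per second, plus sterile-filtered water with and without BES to check abiotic production. Similar increases under BES and high light suggest phototrophs, although light also inhibits methane oxidation.

2. Sacrifice triplicates several times during the first day, monitoring oxygen. Compare slopes with two-sided tests, and use piecewise regression for longer runs.

3. Collect starting and final filters, especially from unamended bottles, for mcrA and 16S rRNA genes and transcripts. Absence of methanogens at adequate detection limits supports a minor role. Expression together with a decrease under BES supports a contribution without fixing its size.

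4. Compare other transcripts, normalized to recA: phnJ for methylphosphonate cleavage, pmoA for oxidation, and those for the pigment synthesis reductases DPOR and COR. A rise in the last two under BES warns that other organisms are responding.

5. Calculate each treatment's source signature from methane concentrations (C) and carbon isotope values (δ), assuming negligible oxidation:

   δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial)

   BES-stimulated methane can fall below −55‰, so a light signature does not identify methanogens.

Repeat on other dates, since stimulation varies too much for a fixed correction. Cancellation is inferred and the phototroph explanation rests on limited correlation, which your dark and filtered bottles will help test. For now, report only that BES had no detectable net effect.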